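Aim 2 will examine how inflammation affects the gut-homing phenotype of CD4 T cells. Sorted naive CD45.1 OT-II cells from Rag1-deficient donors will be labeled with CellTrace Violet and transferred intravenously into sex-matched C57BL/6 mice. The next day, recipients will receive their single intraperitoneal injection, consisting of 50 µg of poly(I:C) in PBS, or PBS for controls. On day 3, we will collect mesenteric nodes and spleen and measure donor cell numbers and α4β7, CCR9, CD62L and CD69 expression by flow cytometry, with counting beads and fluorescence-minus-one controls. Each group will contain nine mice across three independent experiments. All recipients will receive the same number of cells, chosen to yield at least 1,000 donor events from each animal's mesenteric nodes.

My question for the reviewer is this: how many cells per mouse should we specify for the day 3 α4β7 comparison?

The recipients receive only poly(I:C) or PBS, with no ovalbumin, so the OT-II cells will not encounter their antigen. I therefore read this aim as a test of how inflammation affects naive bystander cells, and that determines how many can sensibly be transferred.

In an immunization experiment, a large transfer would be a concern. Precursor frequency can alter the course of priming, so the early α4β7 fraction could partly reflect the dose chosen. Without cognate peptide, that concern does not apply. Sorted naive cells from Rag1-deficient donors also lack second receptors for gut antigens, and the hosts' full lymphoid compartments should prevent appreciable homeostatic division over three days. I expect input to determine how many cells we recover, with little effect on their phenotype.

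How many are needed when none will multiply? For planning, I would assume that about one in 200 transferred cells is in the mesenteric nodes at harvest and that 30 to 50% of those are acquired. Half a million would give 750 to 1,250 events, which risks missing the target in many animals. One million would give 1,500 to 2,500, and the planned bead counts will show whether poly(I:C) shifts that recovery.

Specify one million viable cells per mouse and run each mesenteric node sample to completion. The comparison can otherwise proceed as written.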